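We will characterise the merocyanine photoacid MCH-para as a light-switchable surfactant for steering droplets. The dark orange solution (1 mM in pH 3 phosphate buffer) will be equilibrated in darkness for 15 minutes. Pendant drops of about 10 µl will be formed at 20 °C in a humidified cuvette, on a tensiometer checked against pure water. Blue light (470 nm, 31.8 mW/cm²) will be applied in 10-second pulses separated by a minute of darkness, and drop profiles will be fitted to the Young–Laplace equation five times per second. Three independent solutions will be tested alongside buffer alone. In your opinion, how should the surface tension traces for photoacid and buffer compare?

The photoacid should show a repeatable shift in surface tension with each pulse, relaxing towards baseline in darkness, while the buffer trace stays essentially flat. Blue light closes the protonated merocyanine to a spiropyran, releasing a proton and changing its charge and affinity for the surface. The acidic buffer favours reversal in darkness.

Only the coloured drop absorbs light, so could warming mimic switching? Its cross-section of roughly 0.06 cm² intercepts about 18 mJ per pulse. Even complete absorption without cooling would warm 10 µl by only about 0.4 °C, lowering tension by roughly 0.07 mN/m, comparable to measurement noise. A clear, reversible shift can therefore be assigned to photoswitching.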